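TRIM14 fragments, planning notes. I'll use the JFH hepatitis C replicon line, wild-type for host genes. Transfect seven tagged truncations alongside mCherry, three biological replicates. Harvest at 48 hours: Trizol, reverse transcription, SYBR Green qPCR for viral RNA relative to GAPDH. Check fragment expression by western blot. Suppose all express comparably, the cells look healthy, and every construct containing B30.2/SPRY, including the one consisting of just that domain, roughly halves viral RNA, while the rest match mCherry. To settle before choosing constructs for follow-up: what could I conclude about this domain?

A truncation series locates an activity by showing which region it travels with. In TRIM proteins, the coiled-coil mainly drives self-association, while B30.2/SPRY usually binds targets. With comparable expression and healthy cells, differences in viral RNA can reasonably be assigned to the regions each fragment carries.

These cells retain their own TRIM14, so could the fragments be working through it? The obvious route would be pairing through the coiled-coil. However, SPRY alone lacks that region and works as well as the longer constructs, while everything lacking SPRY does nothing. That pattern gives little reason to suspect such a partnership, and the endogenous background is shared by the mCherry control.

I could conclude that B30.2/SPRY is necessary for these constructs' activity and that expressing it alone is sufficient to lower HCV RNA about twofold in this line. The other regions add nothing detectable at 48 hours.

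I'll take SPRY alone forward as the smallest active construct, with full-length TRIM14 as the benchmark and the longest fragment lacking SPRY as the negative control.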